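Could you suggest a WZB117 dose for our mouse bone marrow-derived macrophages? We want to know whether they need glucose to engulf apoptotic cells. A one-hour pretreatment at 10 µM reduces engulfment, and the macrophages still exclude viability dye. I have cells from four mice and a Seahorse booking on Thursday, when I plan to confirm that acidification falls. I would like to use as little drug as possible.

Use Thursday to titrate against oxygen consumption (OCR) and acidification (ECAR) together. In activated human CD4+ T cells, WZB117 depresses respiration from 1 µM but stops glycolysis only near 100 µM, so your living macrophages could have impaired respiration. Reports differ between labs, and macrophages need their own check.

Record a baseline in glucose-free medium with glutamine. Give separate wells vehicle or 1, 5, 12.5, 25, 50 or 100 µM drug, and watch for 25 minutes. This interval matters most, because blocked import cannot explain an OCR drop when there is no glucose to import. Then add glucose to 1 g/L, followed by 2-deoxyglucose to 4.5 g/L to confirm that the acidification is glycolytic.

Keep a dose only if it strongly suppresses the ECAR rise while pre-glucose OCR and viability stay within vehicle variation across mice. Confirm it with your engulfment medium and timing.

There may be no such dose. In that case, treat the drug as inhibiting both pathways, and measure engulfment after removing and restoring glucose.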